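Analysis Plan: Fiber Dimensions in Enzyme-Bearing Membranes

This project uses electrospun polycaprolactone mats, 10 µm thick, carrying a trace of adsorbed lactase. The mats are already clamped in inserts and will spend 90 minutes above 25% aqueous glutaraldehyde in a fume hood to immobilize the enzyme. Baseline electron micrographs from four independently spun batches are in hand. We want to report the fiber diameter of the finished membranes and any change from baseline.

We will treat the mats as planned and measure about 100 fibers per batch before and after exposure. Humid glutaraldehyde vapor can swell and fuse water-sensitive fibers such as gelatin, which is when a thick, sacrificial polyvinylpyrrolidone underlayer is worth spinning. Our fibers are polycaprolactone, which absorbs very little water, and they are already mounted, so no backing is needed. We will report the final mean diameter and the mean change with its confidence interval, treating each batch as one replicate.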